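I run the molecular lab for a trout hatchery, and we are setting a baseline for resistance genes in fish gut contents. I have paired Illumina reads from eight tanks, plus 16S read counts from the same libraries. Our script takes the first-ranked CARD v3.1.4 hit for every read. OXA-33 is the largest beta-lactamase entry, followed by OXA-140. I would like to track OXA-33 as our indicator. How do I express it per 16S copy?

Settle the indicator's identity first, because the OXA-33 row probably holds only part of its reads. In your release, both OXA-33 and OXA-140 are incomplete copies of OXA-4. Your script is choosing among identical stretches of sequence, so following one label could substantially understate the gene as well as misname it.

Line up both references with all the OXA-1 family entries and check which complete allele contains them. Take OXA-4 forward on that basis, even though OXA-1 is the name you will meet most often. Repeat the read search with ties allowed to see how much of the assignment was arbitrary.

The database overlap cannot prove what your trout carry, so assemble each tank separately and look for the whole 831 bp gene. Compare it with full-length alleles, then map the nucleotide reads back. You want steady depth and consistent bases at the diagnostic sites, because a consensus can conceal a rarer allele.

If OXA-4 holds up, count each matching read once and calculate (OXA-4 reads / 831) / (16S reads / 16S length in bp). Record the family and both original labels beside your baseline.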